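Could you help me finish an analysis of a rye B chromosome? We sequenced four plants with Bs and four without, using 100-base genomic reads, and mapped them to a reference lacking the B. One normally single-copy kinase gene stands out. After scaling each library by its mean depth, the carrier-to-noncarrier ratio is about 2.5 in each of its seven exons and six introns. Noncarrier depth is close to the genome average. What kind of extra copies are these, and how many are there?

A hasty report of 2.5 copies would undercount this gene, because the ratio is measured against plants that already have two. Extra copies number about 2R − 2, so R = 2.5 gives about three per carrier.

The structure needs more investigation when excess depth is confined to exons. That pattern can come from intronless retrocopies or from complete copies whose introns have diverged too far for short reads to align. Separating them takes structural evidence, such as long reads aligned in both genomic and splice-aware modes.

Your introns, however, rise as much as your exons. The extra introns are present and their reads are aligning, so you can interpret the coverage in the usual way.

1. Calculate the copy number for each carrier separately, since plants can differ in how many Bs they have.
2. Follow the ratio into both flanks until it returns to one, to estimate the extent of the amplified segment.
3. Report about three extra intron-containing copies associated with the B.

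This conclusion needs no further sequencing.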